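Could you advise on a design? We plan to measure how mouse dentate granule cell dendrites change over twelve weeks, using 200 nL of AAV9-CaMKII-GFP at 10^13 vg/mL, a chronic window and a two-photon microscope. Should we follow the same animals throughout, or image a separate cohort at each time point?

Follow any label for months in living tissue and you have to ask whether it alters that tissue, since measuring agents can act on their targets. The excess metal added to measure bacterial metal export, for instance, can slow the loss of tracer, possibly by inhibiting the cells.

Your dose and route resemble those at which the slow calcium indicators GCaMP6s and jGCaMP8s cause generalized seizures around weeks six to eight, making GCaMP6f the better choice for activity imaging. That effect needs the indicator inside granule cells, however. You are expressing plain GFP, which has no calcium sensor and doesn't produce those seizures when delivered this way.

So follow the same mice, return to the same branches each session, and compare each with its own starting length.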